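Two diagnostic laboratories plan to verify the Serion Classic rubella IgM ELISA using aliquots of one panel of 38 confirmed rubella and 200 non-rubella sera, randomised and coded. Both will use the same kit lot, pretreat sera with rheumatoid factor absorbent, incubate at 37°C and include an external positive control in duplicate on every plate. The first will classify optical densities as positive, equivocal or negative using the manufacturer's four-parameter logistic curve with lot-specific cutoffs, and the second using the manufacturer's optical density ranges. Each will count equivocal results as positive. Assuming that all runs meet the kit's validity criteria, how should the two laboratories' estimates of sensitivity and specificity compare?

A rubella IgM molecule has essentially the same experience in either laboratory. It is diluted and waits in absorbent, which removes IgG complexes and interfering rheumatoid factor while leaving it in solution. It binds the same lot of antigen at 37°C, stays through washing, and captures the conjugate that generates colour. IgM is stable over these ordinary waits, and a cross-reacting antibody likewise has the same opportunity at both sites. The planned difference arises only after the reaction has been stopped and read.

The calculation could still matter if the two methods placed the cutoff at different signals. However, both derive from the manufacturer's calibration for that lot and are adjusted using the kit's standard serum. The logistic curve converts optical density into units without changing the order of the samples, while the ranges express essentially the same boundaries as optical densities. Rounding and banding can move only sera lying very near a boundary. Because equivocal results count as positive, only the boundary between negative and equivocal affects either estimate.

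Small differences in warming, incubation time or washing could also let an antibody generate slightly more colour at one site. The standard serum experiences those conditions too, correcting much of the difference. A gap of five percentage points in specificity would require a net ten sera to change sides, which is unlikely with a shared lot and valid runs. One rubella serum changes sensitivity by 2.6 points, and one non-rubella serum changes specificity by 0.5 points.

The laboratories should therefore obtain the same or very similar sensitivity and specificity, differing at most by a few borderline sera, with no important systematic advantage for either calculation. Any discordant results can be traced by applying both methods to the same optical densities.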